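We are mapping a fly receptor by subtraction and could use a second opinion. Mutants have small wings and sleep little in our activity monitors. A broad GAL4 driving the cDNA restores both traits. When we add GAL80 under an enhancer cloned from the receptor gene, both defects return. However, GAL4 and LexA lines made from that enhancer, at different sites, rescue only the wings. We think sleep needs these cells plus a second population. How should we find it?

Hold off on the second population. Every rescue genotype that sleeps badly carries the cloned enhancer. Such a fragment can disturb one phenotype by itself while leaving another fully rescuable, whatever protein it drives. It could make your subtraction look successful and your direct rescues look incomplete.

1. Load the monitors with flies carrying only the GAL80, only the enhancer GAL4 or only the LexA. They should have normal receptor function, no effector and the copy number you used before. Run matched flies without constructs alongside them, and assess sleep and wings independently. This is the decisive control.

2. Look for a common defect. Short sleep with three different proteins at different sites implicates the shared DNA. Include a different enhancer in the same vector and landing site to check for vector effects.

3. Reassess each experimental group against its construct-only control as well as wild type. If the construct already shortens sleep, poor sleep in that group cannot locate receptor function.

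4. Get a sparse driver from an unrelated gene that covers the candidate cells. Confirm coverage with an endogenous receptor reporter, and confirm that its carriers sleep normally.

5. Drive the same cDNA in mutants, and receptor RNAi in normal flies, with the cloned fragment nowhere in the genotype. If the first restores sleep fully and the second shortens it, the new driver's cells can account for the trait. See which of them express the receptor before attributing the effect to your original population.

6. If the fragment interferes, withdraw the sleep conclusions from all subtractions and intersections containing it. They can still serve for imaging and, if unaffected, wing size. Any replacement GAL80 needs an unrelated enhancer too.

There is little evidence on how often this happens, and the mechanism is unsettled. If all three constructs leave sleep normal, pursue your second population, while also considering expression timing, dose, isoform and genetic background.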